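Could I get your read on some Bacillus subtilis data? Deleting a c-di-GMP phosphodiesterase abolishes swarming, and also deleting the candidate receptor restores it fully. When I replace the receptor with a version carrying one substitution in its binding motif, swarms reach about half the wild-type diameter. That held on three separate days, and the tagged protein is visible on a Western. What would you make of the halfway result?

Most likely the substitution weakens c-di-GMP binding without abolishing it. Deleting the phosphodiesterase raises the ligand level, so even a weakened receptor could be occupied enough to partly brake the flagella. The full rescue by deletion still supports your receptor as the main effector.

The other good candidate is that the protein binds normally but is less abundant or impaired by its tag, which a visible band doesn't exclude. Check this first by comparing it with identically tagged wild-type receptor at the same locus, using a lysate dilution series. That control should block swarming completely. If it doesn't, move or remove the tag.

Then add a second binding substitution, ideally in the other conserved motif if this is the PilZ protein MotI. Full swarming with normal protein levels would support residual binding. If it stays halfway, test the allele in a strain lacking the diguanylate cyclases, where persistent inhibition would indicate ligand-independent activity. Measuring the purified proteins' affinities by ITC or DRaCALA is the fallback.

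Record swarm radius every 30 minutes, with the double deletion alongside, because one endpoint can't distinguish a longer lag from slower expansion.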